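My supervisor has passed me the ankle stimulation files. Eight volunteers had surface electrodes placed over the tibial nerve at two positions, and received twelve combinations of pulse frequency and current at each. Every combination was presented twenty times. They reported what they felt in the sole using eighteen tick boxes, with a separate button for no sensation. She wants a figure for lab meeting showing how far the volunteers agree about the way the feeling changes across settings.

What should count as agreeing? If one volunteer swaps "flicking" for "vibrating" at the setting where another swaps "beating" for "prickling," I want that to count. A box-by-box correlation would give them almost no credit. I could remove each box's baseline rate, but I would still be matching the wrong boxes. So the decision that matters most is to measure separations between settings inside each volunteer's answers, and compare those across people.

1. For each volunteer and electrode position, I will discard unfelt trials and form a 12-by-18 table of tick proportions.
2. I will center its columns, leave them unscaled, and keep the principal components covering 95% of the variance. This is mostly tidying.
3. For every two settings, I will calculate d = √Σ(score difference)² over those components.
4. I will scale each matrix to a maximum of one and average each volunteer's two matrices. Scaling stops either position from dominating.
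5. I will take the 66 values below the diagonal, since including the zeros would flatter the result.
6. I will compute Pearson's r on these values for all 28 volunteer pairs. Their mean is the headline, with the box-by-box figure next to it as an index of common vocabulary.

Those 28 correlations are dependent, so my interval will come from a leave-one-volunteer-out jackknife. Permuting each person's setting labels, with rows and columns kept in step, will show what chance produces. Low agreement might only reflect noisy answers, so I will also split each person's trials randomly, correlate the two sets of distances, and convert that to reliability with 2r/(1+r).

High agreement needs scrutiny too. If heat maps show two blocks, I will rerun the comparison inside each. I will also regress distances on current and frequency differences, in case everyone is simply tracking intensity.

My slide can claim at most that the same settings feel relatively alike or unlike. Evidence for this method is still thin, and asking volunteers to rate pairwise dissimilarity would give me an independent check.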